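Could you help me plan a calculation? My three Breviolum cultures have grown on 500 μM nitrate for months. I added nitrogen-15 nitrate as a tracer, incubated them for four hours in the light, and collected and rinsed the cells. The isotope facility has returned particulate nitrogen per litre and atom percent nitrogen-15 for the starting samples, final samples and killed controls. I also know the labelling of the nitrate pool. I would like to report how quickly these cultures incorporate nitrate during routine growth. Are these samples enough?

Data like yours arise as cells take in labelled nitrate and build it into biomass, shifting their isotope ratio towards that of the medium. The label accumulates however small the enzyme pool doing the work.

Steady growth on nitrate causes trouble when the readout is a nitrate reductase western blot. The band can be missing in growing cells, and obtaining it reliably takes nitrogen depletion, then nitrate and light for a few hours. You measured the tracer itself, so your samples suit the usual calculation. Starving the cultures would change the rate you want.

First, subtract the starting atom percent from the final value for the cells. Divide this by the atom percent of the nitrate pool minus that same starting value. Multiply by final particulate nitrogen per litre and divide by four hours. Treat the killed controls likewise and subtract their apparent rate. Report the mean and spread of the three cultures as incorporation in the light, noting that whole cells may also hold some unreduced nitrate.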